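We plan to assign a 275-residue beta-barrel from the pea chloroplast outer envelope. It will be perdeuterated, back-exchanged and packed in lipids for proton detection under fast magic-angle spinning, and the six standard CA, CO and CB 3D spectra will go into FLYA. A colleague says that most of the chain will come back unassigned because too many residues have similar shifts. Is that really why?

That explanation is possible but unproven. Weak or missing peaks could be the limit instead. A barrel this large can yield only about a quarter of its sequence even with excellent resolution, so proceed as follows.

1. Reserve time for one extra pair, either the 4D (H)COCANH and (H)(CO)CACONH or the 3D (H)N(CO)(CA)NH and (H)N(CA)(CO)NH. One pair can roughly double coverage, while later spectra add much less.
2. Run FLYA ten times on the six spectra, and keep shifts that agree in at least eight runs. This shows where your protein's gaps lie. If coverage suffices, go to step 6.
3. Record the pair if peaks have several candidate neighbors, since it supplies further sequential links.
4. If linking peaks are faint or absent, first try averaging the weakest spectra longer, which might help as much.
5. If many peaks are missing even from (H)CANH, examine motion, back-exchange and sample quality, since linking requires observable residues.
6. Verify the accepted assignments against the spectra, because runs can agree on a wrong answer, and then enter them in the shift table.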